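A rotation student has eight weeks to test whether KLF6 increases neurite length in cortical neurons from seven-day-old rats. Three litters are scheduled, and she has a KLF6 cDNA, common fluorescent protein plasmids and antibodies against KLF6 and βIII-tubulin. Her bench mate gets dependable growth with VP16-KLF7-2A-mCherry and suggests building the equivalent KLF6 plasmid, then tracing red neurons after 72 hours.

**Question 1. Should she follow the suggestion?**

She should not, because even close relatives can differ in which modifications they tolerate. VP16-KLF7 remains effective in front of 2A-mCherry, whereas KLF6 may keep only about a third of its effect. The full gain in length is moderate to begin with, so the remainder can vanish into variation between cultures, and she might call an active gene inactive. The roughly 20 residues left by 2A could be responsible, as could incomplete separation or lower expression, but the cause is unresolved.

**Question 2. How should she carry out the experiment?**

The decisive choice is to leave KLF6 untagged and put the marker on another plasmid. She clones the wildtype gene with its stop codon behind CMV, with no VP16 domain, and places EBFP in an identical backbone as the control. Each transfection receives equal total DNA, made up of one part EGFP plasmid and four parts KLF6 or EBFP plasmid. With the reporter in the minority, nearly all green cells should also carry the test gene, and the exceptions should shrink the effect by under a tenth.

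She keeps to day 7 animals, whose neurons have lower baseline growth than younger ones. After two to three days, she stains for βIII-tubulin and traces no fewer than 200 EGFP-positive neurons per condition. She also stains for KLF6 to confirm that it is raised in green cells, revising the ratio if co-expression is poor. Her statistics compare culture means from the three litters.

**Question 3. What would justify using a linked reporter later?**

She would need a functional check, since fluorescence and a correctly sized western band cannot prove full activity. She should culture linked, untagged and control groups together, then calculate (linked − control)/(untagged − control) from their mean lengths. Only a value near one justifies switching, and any negative result with a tag needs an untagged retest. The evidence against linkage is limited to one layout, so reporter-first and IRES designs remain open questions that the same check can answer.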